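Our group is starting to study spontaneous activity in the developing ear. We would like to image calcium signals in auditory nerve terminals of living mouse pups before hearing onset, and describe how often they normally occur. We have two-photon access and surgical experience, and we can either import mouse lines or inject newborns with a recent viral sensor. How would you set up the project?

Import a transgenic line, either Snap25-GCaMP6s or Cre-dependent GCaMP6f paired with NeuroD1-Cre. For your question, having enough indicator outweighs having the latest one. Neonatal AAV9-syn-jGCaMP8f can make terminals appear about ten times quieter, apparently because faint labelling buries small signals in noise. No later normalisation brings them back.

Work at P4–P9, exposing the apex without tearing the duct's membranes. Give every field five minutes or longer, and sample both sides of the hair cells. After correcting breathing artefacts and drift, outline the terminals and express fluorescence as fractional change from baseline. Score peaks that pass twice the trace's standard deviation and stay above half height for more than 200 ms, then calculate events per minute.

Combining a hair cell's terminals, with peaks within a second merged, should give one or two events a minute. If you fall well short, see whether the faintest terminals are also the quietest.

This advice rests on sparse evidence and does not condemn every vector. Should you try one later, run transgenic pups beside it before believing its rates.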